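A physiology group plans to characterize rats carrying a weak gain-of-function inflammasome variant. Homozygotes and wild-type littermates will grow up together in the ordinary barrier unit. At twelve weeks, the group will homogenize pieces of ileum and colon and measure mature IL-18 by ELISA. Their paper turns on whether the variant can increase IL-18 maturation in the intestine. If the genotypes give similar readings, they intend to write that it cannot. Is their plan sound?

**Question 1. Would similar readings justify the intended conclusion?**

No. They would show no detectable effect in that unit. In mice, baseline intestinal IL-18 depends on gut microbes, and littermate controls share this background without removing it. Mice homozygous for one mild activating NLRC4 allele can resemble wild types in whole gut when colonized, yet show excess mature IL-18 when germ-free, where the wild-type level falls close to nothing. Microbes may cover up the mutant contribution, or they may bring both genotypes to the same regulated level. For rats, this is a risk to check, since the pattern is known in mice.

**Question 2. What should the group add to its first experiment?**

It should assay serum IL-18 and isolate colonic epithelium from the same animals. It should then blot both epithelium and whole tissue for precursor and mature IL-18, although the epithelium may yield precursor alone. A clear mature excess in whole gut would answer the question. A difference limited to serum or precursor would make the line a candidate for germ-free work.

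**Question 3. How should the group proceed if intestinal maturation remains unresolved?**

It needs a gnotobiotic facility that handles rats, and several months. Heterozygous embryos go into germ-free foster mothers, and the offspring are intercrossed in positive-pressure isolators. The group then compares age- and sex-matched homozygous and wild-type littermates under both germ-free and barrier housing. It measures mature IL-18 in whole ileum and colon by immunoassay, divides by tissue weight, and confirms cleavage on a blot with one rat per lane.

An excess is not guaranteed, because a variant that needs microbial priming could lose its phenotype in isolators. Nor would a germ-free excess prove that colonized rats have one. The group should add serum and epithelium now, decide on rederivation afterward, and state each result with its housing.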